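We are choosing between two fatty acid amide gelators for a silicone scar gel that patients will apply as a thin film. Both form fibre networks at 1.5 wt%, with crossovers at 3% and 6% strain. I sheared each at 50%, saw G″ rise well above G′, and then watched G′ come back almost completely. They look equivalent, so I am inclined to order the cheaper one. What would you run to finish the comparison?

Hold the order until you have compared them at around 700%. Making a film involves much more deformation than you applied, and liquid-like moduli are no proof of a dismantled network. Either gel might bounce back from 50% or 100% yet regain only a small fraction of its stiffness after several hundred percent.

First, pick one monitoring strain within both linear regions, and obtain a steady starting G′ on new samples at 1 Hz. Impose 100% for 3 minutes, monitor for 30, and keep adding 100% until you reach 700%. Quote each recovered modulus as a percentage of the starting one, because comparisons between successive steps disguise mounting damage.

Next, remove the influence of earlier steps by using untouched samples at 100%, at 700%, and near the strain where half the stiffness was lost. Give each three rounds of 10 minutes' shear and 50 minutes' rest, with identical settings for both gelators. Look for ejected gel, and verify weak recovery using a second gap.

Tabulate mild and severe recovery with their conditions, and choose mainly on the latter. Support for exactly 700% is limited, so go higher if they remain tied.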